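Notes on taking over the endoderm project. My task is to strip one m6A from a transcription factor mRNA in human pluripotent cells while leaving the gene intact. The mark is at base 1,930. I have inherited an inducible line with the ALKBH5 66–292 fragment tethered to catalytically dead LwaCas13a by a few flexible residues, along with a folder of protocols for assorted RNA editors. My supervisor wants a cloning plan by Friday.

Above all, I must put base 1,930 inside the stretch that the spacer pairs with. My default is the reverse complement of 1,916–1,943, provided it is unique, and I'll also try two staggered 28-mers spanning the mark.

Any offsets in that folder are specific to their own editors. With mine, binding beside the site risks no editing at all, however appealing an exposed base seems for a single-strand-preferring enzyme. That cutoff is not well established across transcripts, so an adjacent guide will go into my SELECT comparison, where I expect it to do nothing.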